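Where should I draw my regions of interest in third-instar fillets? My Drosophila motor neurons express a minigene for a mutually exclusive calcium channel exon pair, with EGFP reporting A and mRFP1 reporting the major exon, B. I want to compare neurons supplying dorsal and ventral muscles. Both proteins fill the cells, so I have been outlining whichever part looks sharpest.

Match soma with soma and terminal with terminal. Even cell-filling fluorophores can show a stronger major-exon bias in terminals, although this is established for just one gene. Build the reverse color assignment too, and image both sites at fixed settings. At each site, the calibrated B:A reporter ratio is sqrt(R1 × R2), where R1 is your current red/green and R2 is the reverse construct's green/red. Then divide terminal B/A by somatic B/A in each larva. Quotients above one for both constructs support exon-linked enrichment, whereas quotients on opposite sides of one suggest a color artifact.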